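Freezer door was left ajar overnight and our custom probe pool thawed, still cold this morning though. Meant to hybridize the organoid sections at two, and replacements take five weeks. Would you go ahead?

Yes, I'd go ahead at two. Assuming it's a standard DNA oligo pool, one thaw and a night in the cold are very unlikely to have harmed it. These probes routinely spend a night or longer at 37 °C or above during hybridization.

Here's what I'd do this morning:

1. Check that the cap stayed tight and the volume looks right. Mix gently and spin down, because freezing and thawing can leave the concentration uneven.
2. Keep today's portion on ice or at 4 °C, protected from light if it's labeled. Freeze the remainder in single-use aliquots in low-binding tubes, using a freezer that's back at temperature.
3. Check what else thawed. Ligase, polymerase and other enzymes are more vulnerable than the probes, so borrow or replace any your protocol needs before committing the sections.
4. Include a section that has worked before, if you have one, along with your usual negative control. Keep the probe concentration and hybridization time unchanged, since compensating can add background.

The main thing that would change my answer is if the sections were in that freezer too. Unfixed frozen sections that thawed may have lost RNA quality and morphology, so I'd cut new ones from an unaffected block. Fixed sections are more forgiving, and paraffin sections should be fine. If the probes are RNA, they're also probably fine in a sealed, RNase-free tube, though I'd try a spare section first if the organoids are irreplaceable.

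Should the signal come out weak, test the pool on known good tissue with fresh detection reagents before spending five weeks on a replacement.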